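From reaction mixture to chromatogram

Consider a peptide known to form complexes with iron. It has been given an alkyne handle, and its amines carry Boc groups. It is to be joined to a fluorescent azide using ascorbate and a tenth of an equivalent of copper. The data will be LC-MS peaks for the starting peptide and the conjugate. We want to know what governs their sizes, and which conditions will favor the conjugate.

The conjugate peak grows only while active copper is available. Affinity for iron warns that the peptide may also bind copper, and Boc protection leaves its amides and any hydroxyls exposed.

Assume an inactive one-to-one complex with association constant K. At unbound peptide concentration P, the ratio of bound to free copper is KP, so:

Free fraction of copper = 1 / (1 + KP).

Peptide outnumbers metal tenfold, so P stays near the total peptide concentration. If KP is large, almost no catalyst remains and the chromatogram shows unreacted alkyne. Protection may lower K without lowering it enough.

Now introduce a ligand whose copper complex is active, with association constant J and unbound concentration L:

Usable fraction of copper = (1 + JL) / (1 + JL + KP).

This fraction rises with JL. Hence the central rule is to supply a ligand from the start, and the procedure follows.

1. Prepare roughly 8 mM peptide in DMF with two equivalents of azide, using argon to limit oxidation.
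2. Let copper(I) iodide meet 2,2′-bipyridine first, then add the mixture with sodium ascorbate. Provisional amounts are 0.2, 0.2 and 0.4 equivalents.
3. Measure conversion after two hours at room temperature, moving to 60°C if it is low.
4. Since cycloaddition loses no atoms, M = M(alkyne) + M(azide). Seek ions near M + 1 and (M + 2)/2, with dye absorbance and declining alkyne.
5. Separate on C18 with 10–90% acetonitrile in water containing 0.1% TFA. Deprotect in 1:3 concentrated hydrochloric acid and isopropanol for two hours at room temperature, and separate again.

Sequestration is an inference from sparse, conflicting evidence, and bipyridine might instead stabilize copper(I) or accelerate turnover. Test the model by coupling a simple alkyne with and without peptide. Failure in both implicates reagents or oxygen. Inhibition by peptide supports trapping, and justifies trying more complex, THPTA or TBTA.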